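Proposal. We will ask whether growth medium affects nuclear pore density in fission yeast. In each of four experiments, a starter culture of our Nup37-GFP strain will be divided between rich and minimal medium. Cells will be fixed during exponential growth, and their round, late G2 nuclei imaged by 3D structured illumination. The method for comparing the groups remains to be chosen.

Review. These counts are made through a label, so I checked whether labelling could differ between groups and masquerade as a treatment effect. In this yeast, different tagged nucleoporins give reproducibly different counts, for unknown reasons, even when brightness and subcomplex match. To create a false medium effect, however, that would require two markers. Both flasks here come from one Nup37-GFP starter, so no calibration between markers is needed.

The ordinary analysis will serve. Check spot detection by eye, fix the settings, and divide each count by the area of a convex hull fitted to the spots. Normalize each density to the rich-medium mean from its own experiment, and report the ratios across all four.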